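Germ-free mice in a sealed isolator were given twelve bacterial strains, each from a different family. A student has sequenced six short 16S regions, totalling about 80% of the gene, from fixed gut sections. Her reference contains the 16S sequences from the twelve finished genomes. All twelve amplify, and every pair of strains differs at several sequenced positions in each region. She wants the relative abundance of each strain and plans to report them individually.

Question 1. When does broad coverage of the gene still fail to identify individual sequences?

Answer. It fails when the reference holds near-identical entries whose differences lie outside the reads. In a crowded collection such as unclustered Greengenes, six regions may make only about two fifths of entries unique. One must then count the indistinguishable groups and report results by group.

Question 2. Should this student expect a similar loss of resolution?

Answer. No. Her mice carry a known community, her reference contains only its members, and every strain differs from every other within the bases she reads. No strain has a look-alike among the possible candidates, so all twelve are identifiable. A rate taken from a huge database has no bearing here.

Question 3. How should she proceed?

Answer. She should carry on as planned. She assigns reads to regions by primer, matches them to her reference, and fits one set of abundances across the regions. With the ordinary controls for contamination and amplification bias, and allowance for 16S copy number, she can report twelve separate values.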